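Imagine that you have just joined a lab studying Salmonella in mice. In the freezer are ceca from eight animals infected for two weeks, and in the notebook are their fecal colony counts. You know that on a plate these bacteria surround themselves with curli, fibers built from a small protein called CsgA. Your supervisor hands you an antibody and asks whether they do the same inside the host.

Now, a gel can only separate what gets into it. Curli survive boiling SDS, so we break them up with formic acid. For a colony, once is usually enough. For gut tissue, once can leave everything sitting in the well. Perhaps debris protects the fibers, although that is unproven. Slice off the wells, and your positive mouse looks negative.

So remember two habits: treat three times, and blot the wells.

You boil fifty milligrams of ground tissue in SDS buffer and keep the washed pellet. In the hood, you disperse it in half a milliliter of ninety percent formic acid. It spends an hour at minus eighty, then twenty-four hours in an acid-compatible freeze-dryer. Then come fresh acid, freezing and drying again, and then a third time. Finally, you resuspend in sample buffer, spin, and load at once without boiling.

Released CsgA runs at fifteen to seventeen kilodaltons, with a dimer at double that. Staining only in the well, absent from uninfected tissue, tells you to keep treating. The evidence here is slim, so convince yourselves: split a sample, give it zero, one or three rounds, and see whether the signal moves down.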